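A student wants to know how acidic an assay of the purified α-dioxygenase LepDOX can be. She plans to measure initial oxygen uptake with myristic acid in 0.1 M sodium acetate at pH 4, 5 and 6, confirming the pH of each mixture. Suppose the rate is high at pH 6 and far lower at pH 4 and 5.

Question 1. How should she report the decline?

She should report it as the acidic limit of the assay. Little activity is expected at pH 4–5. Fatty acids become less soluble when protonated, so that limit describes the enzyme and substrate together.

Question 2. When would a low rate give a misleading picture of pH dependence?

It would mislead if the choice of buffer were responsible. Purified LepDOX and CalDOX run much more slowly in 0.1 M phosphate than in acetate or Tris at matching pH. Davies universal buffer even reduces their pH 6–9 plateau to weak activity at pH 7 alone. This is why routine assays use Tris–HCl at pH 7, and full profiles use separate acetate, Tris and glycine buffers.

Question 3. Does she need to repeat her measurements in another buffer?

No, she does not. All three points share 0.1 M acetate, so the decline involves no buffer switch, and acetate supports near-maximal activity at pH 6. She should plot them as one series and state that the assay loses most of its activity by pH 5.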